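Can a steady, repeatable reading still be too large? When maize leaves take up labelled carbon dioxide, labelling of the metabolite malate levels off. That plateau can overstate the malate working in photosynthesis, probably because other pools slowly label too. Stability does not show that a total has only one source.

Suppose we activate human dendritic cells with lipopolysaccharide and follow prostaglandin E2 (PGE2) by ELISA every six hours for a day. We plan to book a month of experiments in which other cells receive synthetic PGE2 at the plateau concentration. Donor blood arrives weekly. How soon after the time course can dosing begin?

The schedule depends on equating a combined response with one ingredient. Wherever others contribute, that ingredient is overestimated.

- The labelling plateau corresponds to the ELISA plateau.
- Photosynthetic malate corresponds to PGE2.
- The slower pools correspond to related lipids that the antibody may bind.

A month's experiments could thus use too high a dose. Early sampling helps distinguish the leaf's pools, but these lipids may appear together, so they need chemical separation.

PGE2 ELISAs can overstate concentrations from activated macrophages, probably by detecting other cyclooxygenase products. Laboratory findings vary, and extending this to dendritic cells is a suspicion to test. Schedule liquid chromatography with tandem mass spectrometry before dosing. Snap-freeze paired plateau samples, add 2–3 ng/mL deuterated PGE2-d4 to the mass spectrometry aliquots before extraction, and resolve PGD2. Compare the methods, and begin dosing once you have the mass spectrometry concentration.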